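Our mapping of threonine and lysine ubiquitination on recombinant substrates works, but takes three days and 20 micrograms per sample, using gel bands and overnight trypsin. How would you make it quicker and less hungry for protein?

I would replace the gel with SP3 bead cleanup and a short digest, which should take one day and 1 to 2 µg.

1. Stop reactions with 1% SDS without boiling, then treat with 5 mM TCEP and 20 mM chloroacetamide for 30 minutes at room temperature. Iodoacetamide can mimic diGly.

2. Bind to 20 µg of beads in 70% acetonitrile and wash three times with 80% ethanol.

3. Digest with 1:20 trypsin/Lys-C for two hours at 37 °C in HEPES at pH 7.5, since heat and long alkaline incubations can cleave threonine esters.

4. Acidify, desalt and inject 100 to 200 ng using your existing method.

Compare one known sample against the gel protocol first. If threonine sites are weak, try Arg-C Ultra/Lys-C for three hours at pH 5 and 37 °C. Mild acid protects esters, but better diGly recovery is unproven, so compare both digests. If you need a particular modified band, keep the gel and try a four-hour digest.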